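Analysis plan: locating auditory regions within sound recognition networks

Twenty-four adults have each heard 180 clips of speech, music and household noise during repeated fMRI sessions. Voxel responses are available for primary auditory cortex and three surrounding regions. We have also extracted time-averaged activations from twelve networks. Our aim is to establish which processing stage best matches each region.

Because replication across listeners cannot expose dependence on a scoring rule, every assignment will be made with both a metric that reweights units and one that does not.

Assignment. Cross-validated ridge predictions will be scored as squared correlation divided by the product of measured and predicted reliabilities, taking each region's median best layer per participant. Representational similarity analysis will select the layer whose pairwise dissimilarities (1 − Pearson r) best match the region's by Spearman correlation. For networks outpredicting a spectrotemporal filterbank, we will average relative depth, (index − 1)/(number of layers − 1), across participants.

Deciding check. Across network-region pairs, we will compare the between-metric depth correlation with each metric's correlation between two groups of twelve adults. Poor replication will be read as noise. Good replication with much poorer between-metric agreement will be read as metric dependence and will not prompt further recruitment.

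Inference. Regional differences will undergo paired signed-rank tests across networks, separately by metric. Any ordering should vanish after permuting weights within layers.

Reporting. Adjacent panels will plot primary against non-primary depth for each metric. Disputed layers will carry their metric's name, and our main conclusion will contain only findings common to both.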